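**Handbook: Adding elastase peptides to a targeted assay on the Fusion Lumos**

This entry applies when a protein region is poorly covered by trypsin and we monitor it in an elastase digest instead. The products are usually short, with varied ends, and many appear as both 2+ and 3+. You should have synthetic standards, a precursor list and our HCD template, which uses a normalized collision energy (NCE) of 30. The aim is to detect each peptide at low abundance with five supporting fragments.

1. **Total each peptide's Arg, Lys and His, wherever they occur.** Leave out the N-terminal amine. Flag charge states above this total, because a proton without a basic side chain probably promotes cleavage at very low energy.

2. **Keep flagged ions and tune them first.** They are often the most intense and the likeliest to improve, although others can benefit too.

3. **Pencil in the mid-teens for short, flagged 3+ ions, and 26 to 30 for unflagged ions.** A flagged ion can peak at half the template energy, ten units below the same peptide with one less charge. Do not compromise on the low twenties to secure five fragments. They can already be abundant in the mid-teens.

4. **Treat these values as provisional.** They come from the Exploris 480, and support for the ten-unit difference is slight. The following steps establish our own.

5. **Infuse standards in pools with no shared isolation windows.** This ties each spectrum to one precursor.

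6. **Step every charge state from NCE 4 to 42 by twos, with five scans per setting in shuffled order.** The low start catches peaks below 20, and shuffling keeps spray drift from mimicking an energy effect.

7. **Remove precursor-derived ions and fragments under three residues.** They say little about sequence.

8. **Average replicates, rank fragments at each energy, and maximize the fifth one's absolute intensity.** That fragment limits detection. Accept surviving precursor, since depleting it can cost you long fragments.

9. **Check for lower signal on both sides, then divide the best score by the score at 30.** The first check shows that you bracketed the peak. A ratio of 1.5 or more, with one-sided Welch's p below 0.05, shows a clear benefit.

10. **Verify the dominant charge by LC-MS and save reference spectra at the final energy.** Charge distributions can differ from infusion, and fragment ratios change with energy.

Do not apply these settings to wide-window DIA, where many precursors share one energy.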